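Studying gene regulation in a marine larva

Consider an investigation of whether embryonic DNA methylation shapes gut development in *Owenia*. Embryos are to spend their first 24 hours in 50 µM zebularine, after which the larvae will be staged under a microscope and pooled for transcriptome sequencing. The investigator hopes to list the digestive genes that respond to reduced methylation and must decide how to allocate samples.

Begin by quantifying how much methylation the treatment removes. This exposure leaves most larvae patterned but underdeveloped while lowering methylation by only about 4%, a rough figure. Appearance therefore gives no assurance of substantial loss.

Run several inhibitors and doses in parallel with matched solvent controls. Retain zebularine, which outperforms 5-azacytidine and decitabine in these embryos. Add GSK-3484862, which demethylates *Nematostella* strongly without visible harm but is not established in annelids. For replicate batches, score cleavage, gastrulation, survival and organ formation, and obtain global methylation by shallow enzymatic methyl sequencing with both methylated and unmethylated spike-ins. State the loss in absolute and relative terms, and repeat the assay on the final samples.

Allocate replicates for the observed loss, remembering that a small, diffuse one may produce no significant regions. Candidate gut genes need to be methylated in controls and supported by independent evidence. Prefer any treatment that lowers methylation while sparing development. If only zebularine lowers it, treat the stunting as a confound and pair the drug with a second method.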